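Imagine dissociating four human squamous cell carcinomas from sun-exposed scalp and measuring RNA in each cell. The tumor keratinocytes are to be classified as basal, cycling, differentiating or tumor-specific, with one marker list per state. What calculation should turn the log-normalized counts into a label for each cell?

A marker's measured level reflects its typical abundance, the cell's state and noise. To isolate the state, we subtract controls. Averaged over cells, a score therefore equals the markers' mean abundance minus the controls' mean abundance. Any mismatch becomes an offset for that list, and if it outweighs the small differences between related states, one label wins throughout.

Seurat and SCANPY draw controls from expression bins, whose broad top bin creates this mismatch in blood cells. Whether the same mechanism drives errors in tumors is still unknown.

To shrink the mismatch, rank genes by their mean across all four tumors. For each marker g, choose 100 neighboring non-marker genes, C(g), whose average best matches it. Omit markers among the top 50 genes, which have no suitable neighborhood. For the m remaining markers, calculate:

score(cell) = (1/m) × Σ [expression of g − mean expression of C(g)].

This is Adjusted Neighborhood Scoring, and it classifies skin squamous cancer states more accurately than binned scoring. Apply it to the pooled keratinocytes and assign each its highest-scoring state.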